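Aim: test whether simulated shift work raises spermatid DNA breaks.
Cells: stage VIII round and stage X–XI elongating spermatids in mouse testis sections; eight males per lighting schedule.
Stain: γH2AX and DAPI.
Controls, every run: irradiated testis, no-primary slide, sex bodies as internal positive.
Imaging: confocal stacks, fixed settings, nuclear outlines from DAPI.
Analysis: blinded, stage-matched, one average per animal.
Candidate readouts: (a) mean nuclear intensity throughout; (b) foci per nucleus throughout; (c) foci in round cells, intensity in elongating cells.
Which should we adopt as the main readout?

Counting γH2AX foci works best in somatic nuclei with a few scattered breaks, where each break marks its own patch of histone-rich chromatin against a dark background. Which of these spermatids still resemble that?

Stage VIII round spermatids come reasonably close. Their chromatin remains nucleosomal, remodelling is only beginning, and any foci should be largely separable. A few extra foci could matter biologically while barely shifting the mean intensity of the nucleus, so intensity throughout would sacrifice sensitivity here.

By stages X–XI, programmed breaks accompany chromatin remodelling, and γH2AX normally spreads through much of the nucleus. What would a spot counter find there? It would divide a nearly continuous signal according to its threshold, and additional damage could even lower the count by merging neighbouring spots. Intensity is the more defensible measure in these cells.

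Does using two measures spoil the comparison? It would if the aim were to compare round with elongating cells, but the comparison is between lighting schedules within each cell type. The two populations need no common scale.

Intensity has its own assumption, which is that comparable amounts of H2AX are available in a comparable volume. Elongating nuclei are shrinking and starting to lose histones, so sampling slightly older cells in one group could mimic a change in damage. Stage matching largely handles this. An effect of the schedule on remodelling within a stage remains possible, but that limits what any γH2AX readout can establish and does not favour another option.

Both measures also assume that signal within the DAPI outline comes from chromatin. Do the controls test that? They detect failed staining and secondary background, but an unwanted target of the primary antibody would pass them all.

That gap exists in many staining experiments, and thought alone would not say whether it matters in spermatids. The specific concern is an observational one, namely that anti-γH2AX may cross-react with the acrosome pressed against the nucleus. Such signal could inflate either counts or intensity by an unknown amount. There is little evidence for it, and findings in round spermatids differ between laboratories, so it needs checking before anything is excluded.

Adopt (c), with the scoring region settled first by an acrosome co-stain of normal testis. In practice, peanut agglutinin at roughly 5 µg/mL is a reasonable start, using a fluorophore well separated from the γH2AX channel. Look for overlap in single planes at stages VIII and X–XI, since projections superimpose acrosome and chromatin. Mask the acrosome and its blurred margin at stages showing overlap, and use the entire nucleus at those without it.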